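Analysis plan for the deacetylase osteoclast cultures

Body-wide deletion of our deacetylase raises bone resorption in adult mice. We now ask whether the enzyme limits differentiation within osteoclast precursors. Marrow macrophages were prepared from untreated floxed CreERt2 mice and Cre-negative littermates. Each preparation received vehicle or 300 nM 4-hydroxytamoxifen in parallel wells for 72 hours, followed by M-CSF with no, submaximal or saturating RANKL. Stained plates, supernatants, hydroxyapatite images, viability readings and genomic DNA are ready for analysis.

We will interpret the culture comparison directly as a test of action within the lineage. That reading is unsafe when marrow is collected after deletion in the animal, because a mutant environment can prime or enrich precursors and thereby produce the entire difference. Here the donors were untreated, and the compared wells share a donor. No further experiment or adjustment for prior environment is needed.

1. We will quantify deletion by genomic qPCR in both arms and summarize viability. Exclusion criteria will be fixed before outcomes are examined.
2. We will confirm that wells given M-CSF alone contain essentially no osteoclasts.
3. A scorer blinded to group will count TRAP-positive cells with at least three nuclei. The count at submaximal RANKL will be the primary outcome, since saturation could conceal an increase.
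4. Replicate wells will be averaged within each mouse and condition. The mouse will be the unit of analysis.
5. For each mouse, we will calculate d as the treated count minus the vehicle count. The effect of deletion will be mean d in Cre-positive mice minus mean d in Cre-negative mice, which removes the drug's own effect.
6. We will obtain a 95% confidence interval by applying Welch's method to the two sets of d values.
7. Secreted TRAP, resorbed area and counts at saturating RANKL will be analysed in the same way and labelled as secondary outcomes.
8. Figures will show every mouse, with its two conditions joined by a line.

A clear increase will be reported as evidence that the deacetylase restrains differentiation intrinsically. A narrow interval around zero, with efficient deletion, will be reported as no detectable role under these conditions, leaving open roles in earlier progenitors or roles requiring signals absent from the medium. A wide interval spanning both zero and a meaningful increase will be reported as inconclusive.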